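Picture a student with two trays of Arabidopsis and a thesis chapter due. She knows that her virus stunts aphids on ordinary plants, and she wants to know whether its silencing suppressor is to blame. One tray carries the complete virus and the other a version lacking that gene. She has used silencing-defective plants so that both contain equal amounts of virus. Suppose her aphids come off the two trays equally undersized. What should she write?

Many of you would write that the gene does nothing. Yet one tray could be putting the insects off their food while the other poisons them. The very mutation that evened out the virus can change the cause of stunting, and looking as small as usual proves nothing about that cause.

She needs two further observations, for both viruses and mock controls, on both ordinary and mutant plants. First, do the aphids eat? She wires up about fifteen adults per treatment for twelve-hour electrical penetration graphs and totals phloem ingestion, overall and in each half. Second, do they bounce back? She shifts weighed nymphs onto healthy ordinary plants and compares their growth rates with controls shifted from the same genotype.

Eating less and then recovering indicates deterrence. Eating at least as much and failing to recover indicates toxicity. Other pairings settle nothing.

Now imagine that normal infection deters, and that in her mutants only the deletion virus deters, while the complete virus appears toxic. The suppressor is then unnecessary for triggering the normal effect, but has a latent activity of its own. Evidence for such switches is narrow, so she must test her own system before writing either claim.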